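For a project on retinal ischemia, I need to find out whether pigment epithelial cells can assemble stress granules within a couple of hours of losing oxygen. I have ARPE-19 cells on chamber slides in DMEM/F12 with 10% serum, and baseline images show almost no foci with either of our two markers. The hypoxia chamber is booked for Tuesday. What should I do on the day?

Rinse the cells into pyruvate-free, high-glucose DMEM with glutamine and 10% serum about an hour before hypoxia. DMEM/F12 contains pyruvate, which can inhibit hypoxic granule assembly, so blank slides in that medium would leave your question unanswered. Hold the cells below 1% oxygen for two hours, reflushing after the first, and fix without delay. Retinal cells may differ from the glioblastoma cells behind this advice, so include wells with 1 mM pyruvate restored and wells in growth medium. Keep a matching slide at normal oxygen.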